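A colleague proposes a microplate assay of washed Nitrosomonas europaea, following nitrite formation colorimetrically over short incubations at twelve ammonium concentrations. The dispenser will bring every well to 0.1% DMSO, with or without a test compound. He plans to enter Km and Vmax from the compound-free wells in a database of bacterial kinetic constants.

He needs DMSO-free wells too. In respiration assays, this dose lowers both apparent constants by about a third despite good fits. Results vary between labs, and his nitrite readout needs checking.

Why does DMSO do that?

The mechanism is unknown. The shift escapes notice because both constants fall together, leaving low-substrate rates almost unchanged.

He should run both conditions to saturation and compare each constant separately, keeping DMSO wells as the compounds' baseline. Unless both changes' confidence intervals lie within his predetermined tolerance, he should submit the DMSO-free constants.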